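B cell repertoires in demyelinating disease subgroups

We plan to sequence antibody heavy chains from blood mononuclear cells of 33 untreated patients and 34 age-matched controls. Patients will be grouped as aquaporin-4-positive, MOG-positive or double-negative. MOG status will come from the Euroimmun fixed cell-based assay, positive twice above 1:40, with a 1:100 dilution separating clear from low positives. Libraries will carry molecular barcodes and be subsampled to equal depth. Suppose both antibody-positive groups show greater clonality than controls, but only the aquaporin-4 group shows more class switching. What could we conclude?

The reading depends first on whether the MOG group really has MOG antibodies. Fixation can distort the antigen, but fixed cell-based assays are still roughly 98% specific, with false positives concentrated at low titres. Among perhaps 20 patients without true MOG antibodies, that predicts about 0.4 false positives, and fewer with repeat positivity above 1:40. If the MOG group contains roughly ten people, erasing a class-switching increase would require something like half to be misassigned. The likely number is zero or one, and the 1:100 split allows a check using clear positives alone. Missed positives are more likely, but they would mainly blur the double-negative group.

Sampling could also mimic clonality if patient libraries ran out of distinct B cells. A few million mononuclear cells contain roughly a few hundred thousand B cells, usually well above the tens of thousands of molecules compared, and barcodes and equal depth deal with amplification and sequencing effort. If RNA is the template, however, a plasmablast can contribute roughly a hundred times as many transcripts as a resting cell. Clonality would then reflect antibody-secreting activity as well as cell number, which refines its meaning without removing the difference from controls.

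The supported conclusion is that both antibody-positive groups have more clonally focused circulating repertoires, while increased class switching is detectable only in aquaporin-4 disease. This fits a stronger systemic, T cell-helped response in that group, and assay misclassification is an unlikely explanation. A difference between the diseases should rest on their direct comparison, since about ten MOG patients could conceal a modest increase. The result does not mean that MOG responses are unswitched, because the diagnostic antibody is IgG and antigen-specific cells are a tiny fraction of the blood repertoire. Nor does it identify what the expanded clones recognise.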